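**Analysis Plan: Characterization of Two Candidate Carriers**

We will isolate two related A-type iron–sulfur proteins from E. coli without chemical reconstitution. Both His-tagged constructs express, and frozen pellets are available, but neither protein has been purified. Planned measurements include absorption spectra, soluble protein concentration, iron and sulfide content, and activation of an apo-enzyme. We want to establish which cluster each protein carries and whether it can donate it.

For each protein, we will first compare UV-visible spectra from two halves of one pellet, purified with and without air in identical buffers. Spectra take priority because elemental content can look satisfactory after oxygen has changed a cluster's type or attachment site. Mössbauer or resonance Raman spectroscopy will resolve ambiguous comparisons.

A blanket glovebox policy could forfeit a usable protein. Mouse ISCA2 suits anaerobic purification, yet His-tagged ISCA1 can precipitate under it and keep almost all its cluster in air. Findings elsewhere are inconsistent, so we will verify each construct's behavior and apply these rules.

- **If the spectra differ,** we will suspect oxygen alteration and adopt anaerobic purification.
- **If the spectra match,** we will adopt the route recovering more soluble cluster. For one [2Fe–2S] per dimer, this equals half the moles of soluble monomer multiplied by the lower of iron and sulfide per monomer.
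- **If only air works,** we will check cluster type using whole-cell Mössbauer spectra of ⁵⁷Fe-labeled cultures with and without induction. This identifies the form in E. coli, which may not be the native one.

All transfer reactions will be anaerobic, with DTT included for [4Fe–4S] acceptors.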